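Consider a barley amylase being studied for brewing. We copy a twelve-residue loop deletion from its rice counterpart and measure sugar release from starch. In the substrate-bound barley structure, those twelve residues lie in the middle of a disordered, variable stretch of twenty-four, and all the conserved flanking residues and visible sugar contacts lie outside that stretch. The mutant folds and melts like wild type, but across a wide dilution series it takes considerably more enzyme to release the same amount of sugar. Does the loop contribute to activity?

It probably does, and we can read this experiment in the ordinary way.

A copied deletion misleads when one of its ends removes an ordered hinge residue that positions the substrate. The loss of one contact then gets credited to the entire loop. In that case, you would need an interior deletion, an add-back of the boundary residue and an alanine mutant to tell the explanations apart.

But look at where our cuts fall. Six disordered residues remain on either side, and the conserved flanks and mapped contacts all remain beyond them. Our construct is already confined to the interior, so there is no missing hinge residue to restore. The protein is also folded, and we have compared it over a range of concentrations.

So go ahead. Choose a level of conversion that both enzymes reach in the same time, and divide the amount of mutant required by the amount of wild type. Report that ratio with its uncertainty, and conclude that the loop's body probably contributes to starch hydrolysis under these conditions.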